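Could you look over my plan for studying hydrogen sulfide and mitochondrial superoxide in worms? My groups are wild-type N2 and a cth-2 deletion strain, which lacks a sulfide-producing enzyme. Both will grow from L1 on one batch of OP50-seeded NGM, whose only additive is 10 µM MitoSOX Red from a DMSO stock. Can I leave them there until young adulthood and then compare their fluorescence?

Yes, you can. Growing worms on the dye becomes misleading when a treatment in the agar quenches it, as sodium GYY4137 can, so that lost probe looks like lost superoxide. Your comparison is genetic, and both strains sit on the same donor-free plates. They have the same supply of working dye, so continuous staining is appropriate.

1. Synchronize both strains and raise them on your MitoSOX plates at 20°C in darkness. Keep some of each unstained to measure autofluorescence.
2. Collect young adults by developmental stage, in case the mutant grows at a different rate.
3. Move them to seeded, dye-free plates for an hour to empty the gut of dye.
4. Photograph them with one set of exposure settings, and measure the terminal pharyngeal bulb in the raw files.
5. Subtract each strain's background and compare across independently grown batches.

As with any MitoSOX comparison, measure membrane potential alongside, since depolarized mitochondria take up less probe. Back up a difference between the strains with a second redox readout.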